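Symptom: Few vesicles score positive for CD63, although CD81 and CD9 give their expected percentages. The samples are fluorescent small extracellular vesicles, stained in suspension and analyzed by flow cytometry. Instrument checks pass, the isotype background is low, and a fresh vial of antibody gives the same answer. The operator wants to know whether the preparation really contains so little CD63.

Check the incubation volume. With vesicle count and antibody concentration held constant, 25 µL can yield about fourfold lower CD63 positivity than 100 µL, while the other two markers hold steady. Twice the antibody is an unreliable remedy. Restain 10^7 vesicles at 10 µg/mL in 100 µL, alongside the original condition and a lower vesicle input. An increase indicates incomplete labeling. For each antibody, adopt conditions where added volume, added antibody and reduced input bring no further gain against matched isotypes. Confirm this locally, because few clones and vesicle sources have been examined.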